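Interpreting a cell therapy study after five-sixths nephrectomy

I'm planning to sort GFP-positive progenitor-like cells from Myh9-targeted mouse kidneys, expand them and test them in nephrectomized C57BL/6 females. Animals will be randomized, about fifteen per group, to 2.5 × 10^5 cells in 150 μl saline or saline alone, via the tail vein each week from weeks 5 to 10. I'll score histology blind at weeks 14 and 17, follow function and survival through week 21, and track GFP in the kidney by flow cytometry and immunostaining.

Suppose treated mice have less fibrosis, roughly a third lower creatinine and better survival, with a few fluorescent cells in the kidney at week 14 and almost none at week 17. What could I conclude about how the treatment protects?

Six injections deliver 1.5 million cells in total. Intravenous cultured cells mostly stop in the lungs, so even a generous renal retention of a few percent would supply only tens of thousands, against roughly tens of millions of cells in the remnant kidney. Lowering creatinine by a third implies roughly 50% more clearance at equal production. Supplying that by replacing tissue would require extensive expansion and integration, which the sparse, declining signal argues against.

Loss of fluorescence need not mean loss of cells, since Myh9-driven GFP could change with differentiation. To reverse the interpretation, however, a small seed would have to expand enormously while almost every descendant escaped both flow cytometry and immunostaining. That is unlikely, and PCR for the GFP sequence in kidney DNA could check it.

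Cells might instead persist in the lungs and act from there. Initial trapping is likely, but most trapped cells typically disappear within days, whereas weeks 14 and 17 fall four and seven weeks after the last dose. A lasting pulmonary source would need unusually good survival. Nor is one needed to explain the result, because dosing covers a period of active scarring, and nephrons spared then can sustain better function months later. Even if some lung cells survived, their effect would still be indirect, and the randomized comparison would remain valid.

The reasonable conclusion is that the treatment protects the remnant kidney without substantial durable renal engraftment, most likely through secreted signals or an immune response to the cells that limits injury and fibrosis. The study would not identify the mediator, show that living progenitors are required, or establish whether the cells act within the kidney or from elsewhere. Those further claims would need early organ tracking and comparisons with conditioned medium, killed cells or an unrelated cell type.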